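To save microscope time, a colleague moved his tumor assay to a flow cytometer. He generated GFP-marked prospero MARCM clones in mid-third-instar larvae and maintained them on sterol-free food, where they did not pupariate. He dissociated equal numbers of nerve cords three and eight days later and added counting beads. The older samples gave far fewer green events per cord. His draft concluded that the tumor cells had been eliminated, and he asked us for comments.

Gating on GFP is the standard way to count clone cells, but it scores a dark survivor as a missing cell. About a week into extended larval life, late-induced prospero neuroblasts resemble quiescent cells, and many are Miranda-positive yet GFP-negative. His plots could look this way without any elimination.

Adding a Miranda gate would not fully settle the matter. Normal neuroblasts carry Miranda too, and dissociation destroys the positional information that distinguishes them.

We recommend leaving sibling cords intact at both ages and staining for Miranda, GFP and DNA. He should search full confocal stacks for packed groups of extra Miranda-positive cells, disregarding the single neuroblasts found at regular sites in controls of matching age and food. He should then record groups per cord, cells per group and the proportion that are green.

Unchanged numbers with a declining green proportion would mean reporter loss. Declining numbers would warrant direct tests of death and differentiation. Because adjacency does not prove ancestry, he should confirm that young groups are green throughout and uninduced cords have none.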